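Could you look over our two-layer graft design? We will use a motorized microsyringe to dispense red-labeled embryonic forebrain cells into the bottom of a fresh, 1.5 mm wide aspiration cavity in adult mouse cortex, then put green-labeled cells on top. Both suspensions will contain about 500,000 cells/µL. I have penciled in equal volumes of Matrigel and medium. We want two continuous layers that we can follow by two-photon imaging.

Change both carriers to 20% Matrigel, or 1:4 with medium, and let the bottom layer gel for 20-30 minutes before adding the top. Although probably below the customary firm-gel concentration, this sets adequately with dense cells in a confined space. Layering tempts people to add more, but even 25-33% can give irregular grafts that fail to meet the host. Dropping to about 17% may improve vascularization at the expense of size. The evidence is slim and inconsistent across laboratories, so try 17%, 20% and 25% first, inspecting fill, borders and vessels after two weeks.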